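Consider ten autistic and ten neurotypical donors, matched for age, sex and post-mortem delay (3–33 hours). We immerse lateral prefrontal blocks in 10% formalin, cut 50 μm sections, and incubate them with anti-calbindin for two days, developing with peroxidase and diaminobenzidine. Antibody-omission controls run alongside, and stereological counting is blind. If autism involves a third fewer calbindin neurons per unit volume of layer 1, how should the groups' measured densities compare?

The diaminobenzidine deposit marks peroxidase activity, which should lie wherever antibody has reached recognisable calbindin. A neuron is counted when its soma stands out from the background, so the measurement depends on detectability as well as on the number of cells present.

Post-mortem delay and immersion fixation could weaken staining enough to hide some neurons, which matters in a layer that has few to begin with. However, calbindin generally survives routine formalin fixation and delays of this order reasonably well. Layer 1 also lies at the pial surface, where fixative arrives first, and two days of incubation favours antibody penetration. With delay matched and processing shared, any loss should be similar in both groups. Detecting 80% of cells in each, for example, leaves the ratio unchanged. Erasing a one-third deficit would require detection to be 50% more efficient in autistic tissue, and nothing described suggests such a difference.

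Other objects could also give a brown signal, including red cells with endogenous peroxidase activity and pigment granules. Counting these in both groups would dilute the deficit. Yet even false counts equal to a tenth of the true control density would only move the ratio from 0.67 to about 0.70. These objects also appear in the antibody-omission sections and are usually easy to distinguish from neuronal somata.

If there were no true deficit, these shared errors would leave the groups with similar densities. If staining had failed badly, counts would be near zero in the neurotypical donors too, making the problem evident.

The autistic group should therefore show about two thirds of the neurotypical density of calbindin-positive neurons in layer 1. Absolute values may be somewhat low in both groups, and individual donors will probably overlap, but the proportional difference should be preserved.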